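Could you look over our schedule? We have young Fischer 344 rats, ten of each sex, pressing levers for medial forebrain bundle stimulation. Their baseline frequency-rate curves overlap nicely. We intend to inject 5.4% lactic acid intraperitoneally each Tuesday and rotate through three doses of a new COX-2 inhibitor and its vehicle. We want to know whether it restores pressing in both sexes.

That schedule could make a useful drug look ineffective in females. Despite matching baselines, they need only about a third of the male concentration. One 5.4% injection can nearly stop their pressing and leave it depressed two weeks later, so avoid it in females.

First require maximal rate (Rmax) and half-maximal frequency (EF50) to stay within 15% of their means for five sessions. Pilot ascending concentrations at 1 ml/kg in a few rats per sex. Choose those giving similar, partial drops in Rmax, probably near 1.8% for females and 5.4% for males. Track log EF50 too, although it may not shift in females.

Before each retest, confirm that the rat has regained its original baseline, because same-day differences conceal lasting depression. Counterbalance treatments, including ketoprofen (3 mg/kg subcutaneously, 30 minutes before acid), which should mainly restore Rmax. Analyze each sex separately and report its concentration, since sex and concentration are now confounded.

Findings elsewhere are mixed and the recovery evidence is thin, so let your own pilot settle the concentrations.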